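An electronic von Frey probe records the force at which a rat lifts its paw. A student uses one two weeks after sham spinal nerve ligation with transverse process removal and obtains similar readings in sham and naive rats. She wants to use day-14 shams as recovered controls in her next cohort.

Do her readings establish recovery? No. The probe stops at withdrawal, missing exaggerated reactions to stronger forces.

What should she measure? She should grade responses from 0 (none) to 4 (licking or biting) at forces up to 100 g, before surgery and at endpoint. She then integrates max(mean score − 1.2, 0) upward from the preoperative force scoring 1.2.

How does she decide? A larger area increase in operated sham paws than in naive paws indicates hyperalgesia. Laboratories report conflicting results, so she must check this herself.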